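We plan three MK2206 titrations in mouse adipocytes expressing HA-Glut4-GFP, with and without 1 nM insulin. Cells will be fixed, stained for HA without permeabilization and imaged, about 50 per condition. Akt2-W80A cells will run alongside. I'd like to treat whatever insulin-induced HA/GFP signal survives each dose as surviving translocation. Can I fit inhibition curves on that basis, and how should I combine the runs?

Equating leftover signal with leftover function is risky when more steps lie between the two, since any of them could fail unseen. Phospho-AS160 T642 is such a signal. It can persist after MK2206 has abolished translocation, tempting people to overdose, though findings differ and those using it need to check their own cells.

Your antibody, though, can reach HA only where Glut4 has already arrived at the surface. There is no remaining step to fail, and your drug-resistant W80A cells will test whether the block is due to Akt.

Go ahead with the fits. After background correction, divide the insulin-induced rise in HA/GFP at each dose by the rise with vehicle. Fit each run separately, then summarize the three estimates, counting experiments as your replicates.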